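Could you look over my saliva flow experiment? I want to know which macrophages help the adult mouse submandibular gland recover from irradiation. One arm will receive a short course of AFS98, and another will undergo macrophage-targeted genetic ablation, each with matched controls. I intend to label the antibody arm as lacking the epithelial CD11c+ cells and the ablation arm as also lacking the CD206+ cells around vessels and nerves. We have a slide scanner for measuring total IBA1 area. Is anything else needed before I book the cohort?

Your antibody arm needs validating before it earns that label. Both subsets depend on CSF1R during development, although brief blockade in adults can hit them unequally. Expect substantial CD11c+ loss. CD206+ cells are relatively spared in some labs and markedly reduced in others, and the reason is untested. Total IBA1 area cannot settle this because it merges the two.

Run a small irradiated pilot with AFS98 and isotype, matching the main cohort's dose, route, sex and timing. Add CD163 to your IBA1 stain and count double-positive cells on the scanner. Use the opposite gland for absolute flow counts of both subsets. Avoid percentages, which can climb even while a population shrinks. Initially allow enough tissue for losing 80–95% of both, and finalize numbers afterwards.

If counts and images both show CD206+ preservation alongside CD11c+ loss, proceed. A saliva defect shared with the ablation arm would implicate CD11c+ cells without excluding a CD206+ contribution, especially as survivors may be transcriptionally altered. If both subsets fall heavily, this comparison cannot assign the defect to either.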